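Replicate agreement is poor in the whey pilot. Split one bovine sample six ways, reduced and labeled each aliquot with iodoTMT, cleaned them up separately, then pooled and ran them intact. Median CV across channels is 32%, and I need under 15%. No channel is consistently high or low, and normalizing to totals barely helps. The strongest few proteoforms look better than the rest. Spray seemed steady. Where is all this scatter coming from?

My best bet is too few reporter ions. That would explain why the scatter is random, survives normalization and eases for strong proteoforms. Counting noise alone gives a 32% CV at about ten ions per channel, and you need at least 45 to get under 15%.

Inject the existing pool twice and compare each proteoform's channel pattern. If it reshuffles between runs and CV falls as reporter signal rises, the problem is measurement. If it repeats, look at preparation.

1. Weak reporters are likeliest, because intact proteins release them poorly at sequencing energies, even with stepped HCD at 30/40/50. On an Orbitrap, pair a reporter scan at 80% normalized HCD energy with a gentler identification scan, such as CID at 25%. The best energy may differ for whey proteins, so compare reporter signal on either side of 80%. Start with a 250 to 500 ms maximum injection time and two to four microscans, raising the AGC target if fills end early. Sum reporter intensities across each proteoform's scans and charge states before taking ratios, and try a minimum mean signal-to-noise of 10 per channel.

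2. Separate cleanups come next. Losses can differ by both protein and tube, so normalizing to totals cannot correct them. Quench each reaction with 20 mM DTT for 15 minutes, pool, and clean up once. I would make this change regardless.

3. Uneven reduction or labeling is less likely. Look for satellites 329 Da apart, expecting five tags on beta-lactoglobulin and eight on alpha-lactalbumin. If tags are missing, denature in 6 M guanidine, reduce with 5 mM TCEP, and label with about 10 mM reagent at pH 8 for an hour at 37 °C in the dark.

For the next pilot, label one extra aliquot with a premix of all six reagents. Its channels share all handling, so its scatter shows your measurement floor. If that stays above 15% after tuning, target fewer proteoforms with more scans each, or fractionate away the two dominant whey proteins so you can load more of the rest.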